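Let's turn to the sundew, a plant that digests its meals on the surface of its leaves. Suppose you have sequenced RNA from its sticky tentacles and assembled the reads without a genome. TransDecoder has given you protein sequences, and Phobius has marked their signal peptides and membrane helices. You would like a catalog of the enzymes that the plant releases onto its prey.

You will be tempted to keep the signal peptide calls and go home. But who decided where each protein begins? TransDecoder did, and it sometimes begins too early, even in sequences it labels complete. Put spurious residues ahead of a signal peptide, and Phobius may see a membrane helix. There goes your enzyme.

So run everything, partial sequences included, and look among the negatives for a helix starting in roughly the first seventy residues. Walk upstream to the nearest methionine, cut off what precedes it, and ask Phobius again. Does a signal peptide appear? Only then keep the edit, and flag it. With no methionine, the case stays unresolved. Pool the rescues with your original positives, and remove proteins with remaining helices last.

Seventy is an untested guess, so go further if rescues are still frequent there. We don't know how often this fools us, either, because a shortened anchor can mimic a signal peptide. Check that homologs start nearby, that the discarded piece isn't conserved, and that another predictor supports the cleavage site.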